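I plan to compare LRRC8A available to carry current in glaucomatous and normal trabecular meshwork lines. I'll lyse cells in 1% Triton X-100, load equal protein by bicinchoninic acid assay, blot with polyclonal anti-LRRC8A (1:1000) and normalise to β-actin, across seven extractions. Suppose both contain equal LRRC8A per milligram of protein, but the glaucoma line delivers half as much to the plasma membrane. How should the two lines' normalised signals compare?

Let's draw two cells with 100 units of LRRC8A each per milligram of protein. For illustration, we put 60 units on the surface of the normal cell and 40 inside. The glaucoma cell then has 30 on the surface and 70 inside. Only the surface units are available to carry whole-cell current.

Now we add 1% Triton X-100. It dissolves the plasma membrane along with the endoplasmic reticulum, Golgi and endosomal membranes, so both pools enter the same tube. We load equal protein, and the antibody detects LRRC8A wherever it came from. Each lane gets 100 units, and the information about location is gone.

Could extraction preserve the difference by accident? We would need Triton to recover the surface pool while leaving nearly all the internal pool behind, which is very unlikely for this detergent. We should also consider β-actin, because some filamentous actin pellets after Triton lysis, and glaucomatous meshwork cells can have a more cross-linked cytoskeleton. That could shift the ratio somewhat, and a total protein stain would reveal it. However, halving the normalised signal would require twice as much soluble actin in the glaucoma lane, whereas more insoluble actin would push it the other way.

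So we expect essentially equal normalised signals, with a glaucoma-to-normal ratio near 1.0 despite the halved surface delivery. This blot measures total extractable LRRC8A and would miss the defect. To see it, we should label intact cells in the cold with membrane-impermeant biotin, capture the labelled proteins on streptavidin, and compare surface with input LRRC8A, using a cytosolic protein to check for leakage. That ratio should be about half in the glaucoma line if removal from the surface is similar. Patch clamping under hypotonic conditions would then show whether current falls with it.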